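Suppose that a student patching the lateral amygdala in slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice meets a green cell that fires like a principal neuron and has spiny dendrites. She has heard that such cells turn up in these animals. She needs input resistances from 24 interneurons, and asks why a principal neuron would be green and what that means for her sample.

The reason these neurons express EGFP is unsettled, and their color is no proof that they make GABA or that the transgene leaks. Their identity is clear, however. In this preparation about a third of green cells stain for the principal neuron marker CaMKII, and about a quarter of those patched are principal neurons by firing and morphology.

The method follows from how the sample arises. Choosing by color draws from two populations, so the average input resistance blends both. If a fraction p are principal neurons, then M green cells hold at most about M(1 − p) interneurons. Setting this equal to the target N gives a first budget of at least M = N/(1 − p).

To estimate p, she should co-stain sections from about three mice for CaMKII and GAD67, score about 100 green cells each, and take the fraction with CaMKII alone. If that is a third, she needs at least 36 cells.

A larger sample is still a mixture, so the decisive step is to classify each cell by firing, confirming with a 0.2% biocytin fill wherever it is recovered. She should average only identified interneurons and list principal and unidentified cells separately.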